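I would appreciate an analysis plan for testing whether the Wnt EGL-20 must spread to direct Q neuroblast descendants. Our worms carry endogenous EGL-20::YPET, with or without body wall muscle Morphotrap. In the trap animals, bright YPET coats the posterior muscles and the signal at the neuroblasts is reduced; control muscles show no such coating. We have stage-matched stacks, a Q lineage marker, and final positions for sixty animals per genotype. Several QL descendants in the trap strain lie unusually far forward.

You can use the standard comparison with the strains you have. Nanobody experiments become misleading when a compatible tag is taken as proof of capture. That can happen with the FGF EGL-17, for which muscle expression of its receptor is the better sink. Your ligand visibly collects on muscle only when the trap is present, and less reaches the targets, so there is no reason to change binders.

1. Document the capture. Show both genotypes with identical acquisition and display settings, and correct gut autofluorescence in the same way for each.
2. Put a number on the depletion. Outline the neuroblasts using the lineage marker, measure background-subtracted YPET in z-projections, and compare genotypes with a Mann–Whitney test. Use cells at the same stage and a comparable position, because distance from the source affects how much ligand they receive.
3. Score final positions with the genotypes concealed. Choose animals in which migration should have finished, and locate each descendant relative to fixed anatomical landmarks. Keep QL and QR lineages separate, since they normally travel in opposite directions.
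4. Define the normal range from the controls. Classify each animal by whether its QL descendants lie anterior to that range, and compare the proportions with Fisher's exact test. Report confidence intervals and plot the positions themselves. Counting animals avoids treating sister cells as independent observations.
5. Inspect the muscle and general anatomy as you would for any transgene. If available, include the trap with untagged EGL-20 to check that the defect depends on binding the tagged ligand.

If anterior misplacement is more frequent with the trap, you can conclude that intercepting extracellular EGL-20 disrupts QL descendant migration, which supports a requirement for its spread. Some animals may remain normal because enough Wnt escapes, so describe the manipulation as a reduction in supply and report the depletion alongside the phenotype.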